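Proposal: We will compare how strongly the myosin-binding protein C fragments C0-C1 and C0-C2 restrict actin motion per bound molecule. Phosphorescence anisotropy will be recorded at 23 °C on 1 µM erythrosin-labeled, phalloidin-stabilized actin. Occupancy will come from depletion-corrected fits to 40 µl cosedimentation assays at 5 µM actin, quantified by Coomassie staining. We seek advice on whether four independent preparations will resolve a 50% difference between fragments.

Review: The comparison divides a response measured in one mixture by an occupancy fitted in another. Apparent constants need not hold beyond the conditions of their fit, and any resulting error recurs in every replicate.

Here Kd and Bmax must survive a fivefold dilution of actin. Limited evidence indicates that one fragment can bind about half the predicted amount while a relative behaves as calculated, for unknown reasons. The affected fragment would appear half as effective per molecule, which could create or erase the difference sought, however many preparations were used.

Before settling replication, the applicants should measure each fragment's occupancy under the spectroscopy's conditions. Agreement for one won't validate the other, and depletion correction, though necessary, is no substitute. They should pellet both at 1 µM actin with the same label, phalloidin, buffer and temperature, using 200 µl to preserve pellet size. These assays should span the whole titration and supply all the occupancies used in the comparison.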